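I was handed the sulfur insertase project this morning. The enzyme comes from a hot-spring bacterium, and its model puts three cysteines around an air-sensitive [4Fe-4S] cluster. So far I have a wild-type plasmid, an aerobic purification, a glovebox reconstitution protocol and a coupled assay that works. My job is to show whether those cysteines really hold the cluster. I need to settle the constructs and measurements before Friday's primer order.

The natural first move is to make three alanine singles, reconstitute them, and expect three colorless, dead proteins. But excess iron and sulfide may fill a site that has only two cysteines left. I could get nearly normal spectra and around two-thirds of the activity, then wrongly dismiss real ligands.

So I will order all three doubles and the triple too, and look for a stepwise decline. The triple will be my candidate negative control, reconstituted like the rest to reveal nonspecific absorbance.

Above all, I must scan each protein straight off the column, after equal time in air. Dividing its A410/A280 by the wild-type ratio estimates relative occupancy, and a single might show only about half. Then I will reconstitute identically, desalt, and rescan at matched concentrations.

I will start assays at equal protein loading, titrate enzyme and time, and replicate enough to see a 30% drop. I also need folding checks, iron and sulfide analysis, and EPR. The precedent is slim and my singles could be inactive, so a pilot comes first.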